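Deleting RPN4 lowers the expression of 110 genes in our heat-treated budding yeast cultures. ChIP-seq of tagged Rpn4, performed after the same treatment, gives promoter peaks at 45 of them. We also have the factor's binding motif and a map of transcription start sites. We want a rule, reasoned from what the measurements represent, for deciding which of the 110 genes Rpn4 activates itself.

A peak requires occupancy, then crosslinking, antibody capture and sufficient reads. Ignoring false peaks, let p be the prior probability of occupancy and m the miss rate. Then:

P(occupied | no peak) = pm/(pm + 1 − p).

Dependence plus a proximal motif raises p. For one yeast factor, m is roughly a third; estimate Rpn4's using independently established sites. Supposing p = 0.75 and m = 1/3, occupancy remains 50% likely. Another ChIP dataset helps, but can share the same failures. Therefore, keep such genes as candidates until tested without crosslinking or antibodies, for example by UV footprinting.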